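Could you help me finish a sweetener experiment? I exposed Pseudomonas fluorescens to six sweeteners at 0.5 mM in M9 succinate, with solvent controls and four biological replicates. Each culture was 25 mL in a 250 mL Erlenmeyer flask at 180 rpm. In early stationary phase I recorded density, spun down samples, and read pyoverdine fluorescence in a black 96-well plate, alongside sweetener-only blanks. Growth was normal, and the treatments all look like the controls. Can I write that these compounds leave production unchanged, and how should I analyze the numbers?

You can analyze these data in the ordinary way. A flat pyoverdine result needs a second look when the bacteria grew in microplate wells, where limited oxygen may restrain the controls and conceal inhibition. Yours grew in shaken flasks filled to one-tenth of their volume, which is the condition I would ask for in a retest. The plate only held supernatant for reading, so it could not have limited production.

Subtract the matching blank from each fluorescence value and divide by that culture's density. For each sweetener, divide this normalized signal by the normalized solvent control signal to obtain R. Calculate a confidence interval from the four biological replicates, averaging any repeat wells first. The percent reduction is 100 × (1 − R).

State how large a change would matter to you. Wherever the interval excludes a change that large, report no substantial effect at 0.5 mM, naming the strain, medium, fill volume, shaking speed, and sampling phase. Describe any wider interval as inconclusive. You have no need to repeat the work in another vessel before writing it up.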